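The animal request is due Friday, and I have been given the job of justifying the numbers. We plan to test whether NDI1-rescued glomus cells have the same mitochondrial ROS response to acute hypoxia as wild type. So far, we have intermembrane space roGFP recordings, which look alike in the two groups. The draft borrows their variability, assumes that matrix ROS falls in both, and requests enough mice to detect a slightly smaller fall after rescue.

The number of mice depends most on the expected difference, and the draft probably has one sign wrong. NDI1 faces the matrix and can make ROS rise there during hypoxia, while wild type ROS falls. Similar intermembrane traces cannot exclude this. With opposite signs, the two magnitudes add, so we may need far fewer animals.

The evidence is too slight to borrow an effect size, so I will request a matrix roGFP pilot first, with no coexpressed GFP. The reference mice must lack NDI1, since it can reverse the response even when complex I is present.

For each cell, I will obtain R = F400/F484 after background subtraction and calculate ΔR as end-of-hypoxia R minus baseline R. I will verify recovery and a response to 0.1 mM hydrogen peroxide, then average cells within each mouse.

For 80% power at a two-sided 5% level, mice per group are roughly n = 16s²/d². Here s is the standard deviation among mice, and d is the difference between signed group means. If n is small, I will refine it with a t-based calculation.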